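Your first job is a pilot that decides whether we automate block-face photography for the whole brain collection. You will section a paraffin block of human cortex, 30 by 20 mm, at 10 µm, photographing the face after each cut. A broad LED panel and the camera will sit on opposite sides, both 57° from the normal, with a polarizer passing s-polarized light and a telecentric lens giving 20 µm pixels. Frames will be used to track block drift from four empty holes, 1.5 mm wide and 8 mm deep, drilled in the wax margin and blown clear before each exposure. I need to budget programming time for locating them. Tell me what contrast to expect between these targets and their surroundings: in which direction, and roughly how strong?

Under ordinary lighting, a hole in white wax can be hard to see, because paraffin scatters light internally and the walls glow much like the face. Here, however, the camera sits in the mirror direction of the panel, and freshly cut wax is fairly glossy. Taking a typical refractive index of 1.5, 57° is close to Brewster's angle. That would suppress the reflection for p-polarized light, but the polarizer passes s, for which the reflectance is about 15%. The face should therefore show a bright image of the panel.

An empty hole has no surface in that plane. The camera sees only about the top millimetre of its wall, so the floor at 8 mm is hidden, and mirror reflections from vertical walls continue downward. Shavings could supply bright surfaces, but they are blown out. Knife marks will streak the face, although a broad panel tolerates small changes in slope.

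The wax's internal glow does remain, and it keeps the holes from being black. Assuming a diffuse reflectance of 0.5 and a panel subtending 0.2 to 1 steradian, the glow is about 2 to 9% of the panel's brightness seen through the same polarizer. The face returns that plus the 15% reflection, while the holes return roughly the glow alone. A larger or closer panel would reduce the contrast without reversing it.

Each hole will appear as an ellipse of about 75 by 41 pixels, large enough to tolerate streaks and moderate defocus across the tilted face. The expected result is dark holes on bright wax, with the surroundings roughly three to ten times brighter in linear intensity. Confidence is high for the direction and moderate for the ratio. Budget about a day or two for local thresholding and ellipse fitting.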